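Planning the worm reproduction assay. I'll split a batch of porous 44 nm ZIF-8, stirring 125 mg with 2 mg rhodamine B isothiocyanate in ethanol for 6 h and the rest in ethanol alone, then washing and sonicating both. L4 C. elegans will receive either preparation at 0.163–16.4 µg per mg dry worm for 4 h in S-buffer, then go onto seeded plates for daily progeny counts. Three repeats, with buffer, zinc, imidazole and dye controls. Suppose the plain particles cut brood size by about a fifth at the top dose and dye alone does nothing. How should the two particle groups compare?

The two groups should look about the same, with both broods down by roughly a fifth at the top dose and smaller or undetectable effects below it.

Could labelling change the particles' toxicity? It would have to displace much of the material or markedly alter its breakdown. Even if all the dye stuck, it would make up only 1.6% of the mass, so the zinc and linker doses are practically equal. A little adsorbed dye is unlikely to protect the framework from phosphate or gut acid, and the dye itself is inactive. Both preparations also share the same batch, ethanol exposure, washing and sonication. Any gap should fall within ordinary brood variation.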